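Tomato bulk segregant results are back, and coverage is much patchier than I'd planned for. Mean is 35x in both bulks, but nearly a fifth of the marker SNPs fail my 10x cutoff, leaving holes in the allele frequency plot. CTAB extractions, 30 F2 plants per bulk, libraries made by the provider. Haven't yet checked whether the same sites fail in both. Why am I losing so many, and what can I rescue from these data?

My best bet is uneven library coverage, from PCR bias against AT-rich sequence, possibly worsened by impure or overestimated CTAB DNA. Random sampling at 35x would leave almost nothing below 10x. The other main candidate is poor mapping, especially if one parent is a wild relative or carries wild introgressions. Also check that 35x is the depth after duplicate removal and mapping quality filtering, since organellar reads and repeats can inflate the mean.

Start by comparing failed sites between bulks, then plot depth against local GC content and chromosome position, with and without the mapping quality filter. Shared failures that track GC point to amplification bias. Sites that recover without the filter are ambiguously mapped, while blocks with many mismatches suggest divergence from the reference. Different failures in each bulk, with high duplication, suggest too little DNA went into the libraries.

You can probably rescue the experiment, because linkage blocks in an F2 span megabases and four fifths of your markers should be plenty. Lower the cutoff to about 5x, sum the parental allele counts in sliding windows of 1 to 2 Mb, and compare frequencies between bulks. The smoothed G statistic in QTLseqr is a good alternative. Exclude sites above roughly twice the median depth, and flag windows with few reads. If mapping is the problem, realign to an assembly closer to the divergent parent and check that the peak holds.

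If a gap overlaps your peak, genotype the individual F2s with a few KASP or CAPS markers. With 30 plants per bulk, that will usually tell you more than extra depth. Should you need new libraries, clean the DNA on beads or columns, quantify it by fluorometry and request PCR-free preparation, as resequencing biased libraries mostly reproduces the holes.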